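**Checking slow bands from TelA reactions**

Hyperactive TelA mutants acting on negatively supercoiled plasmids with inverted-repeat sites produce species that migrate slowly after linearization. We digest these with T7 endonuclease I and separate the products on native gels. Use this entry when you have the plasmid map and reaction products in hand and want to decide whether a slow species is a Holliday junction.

1. Measure from the site's centre to both ends of the linearized plasmid. These distances, a and b, set every product size.
2. **Expect the strongest bands at a and b.** At perfect inverted repeats, these junctions mostly break into individual arms, as if all four strands were cleaved. A short, ordinary digest is enough.
3. Mark a + b, 2a and 2b as minor bands. The standard two-strand model predicts only these, so relying on it can make you reject a real junction.
4. Allow for single arms with asymmetric centres too. Asymmetry at one position changes little, while at three positions the same plasmid can give either pattern.
5. Purify each slow species before digestion, because leftover substrate masks a + b.
6. Run undigested junction and digested, unreacted linear substrate. These exclude arms arising from normal telomere resolution or cleavage of the site itself.
7. If pairing orientation matters, reduce the nuclease and sample over time, looking for 2a and 2b. Single arms cannot reveal orientation, and the limited, qualitative evidence leaves overdigestion open as their cause.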